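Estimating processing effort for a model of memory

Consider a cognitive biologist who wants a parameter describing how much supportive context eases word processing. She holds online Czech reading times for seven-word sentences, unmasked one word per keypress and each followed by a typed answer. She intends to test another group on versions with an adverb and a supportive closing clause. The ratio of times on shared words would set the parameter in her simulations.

That ratio could build a false benefit into every simulation. In this online Czech task, people given lengthened sentences spend roughly a quarter less time on unchanged words, although the explanation remains open. Their recall is worse, so speed need not signal ease.

She should pilot short against neutrally lengthened sentences, randomizing readers over one period and leaving personal speeds unsubtracted. Unless the confidence interval rules out a consequential gap, her first remedy to try is neutral and supportive sentences of equal length. She should estimate the parameter only from conditions collected together.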